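A rule learned on one class makes other classes seem more like it than they are. A warming chamber adjusted to mimic fever in standard laboratory mice, for instance, overheats the C58/J strain. Hyperactivity possibly supplies the extra heat, and each new strain needs its own calibration.

Likewise, experience elsewhere says that gene editing collapses when the repair template matches DNA far from the cut. Yet many surviving Plasmodium knowlesi parasites carry such edits, probably because they lack the usual alternative repair pathway.

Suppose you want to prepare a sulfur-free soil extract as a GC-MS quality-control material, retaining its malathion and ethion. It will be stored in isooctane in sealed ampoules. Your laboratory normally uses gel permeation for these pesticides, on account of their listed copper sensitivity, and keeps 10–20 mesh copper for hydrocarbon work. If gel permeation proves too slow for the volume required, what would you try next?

Here too, a judgement has travelled beyond its source.

| Source | New case | Mistaken expectation |
|---|---|---|
| Standard mice | C58/J | Same body temperature |
| Other organisms | P. knowlesi | Equally rare editing |
| Fine copper powder | Coarse granules | Equally heavy losses |

The last error would make you overlook an easy cleanup. Granules are probably milder because of their smaller surface, although rinsing and cold may contribute.

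Try them next. Acid-activated, well-rinsed granules retain around 80–90% of both pesticides in solvent, and overall do no more harm than tetrabutylammonium sulfite. After concentrated hydrochloric acid, give three rinses each of water, methanol and dichloromethane. Add copper until it stays bright and refrigerate overnight. Confirm recovery and sulfur removal on spiked portions of your extract before scaling up, and decant before sealing, because longer contact is untested.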